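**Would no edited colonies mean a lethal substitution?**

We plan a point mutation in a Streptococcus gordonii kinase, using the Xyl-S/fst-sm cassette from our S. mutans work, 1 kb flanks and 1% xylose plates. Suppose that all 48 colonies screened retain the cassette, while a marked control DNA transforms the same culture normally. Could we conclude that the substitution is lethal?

**Best answer**

Poor competence is the obvious suspect, but your control would exclude it. What remains untested is a selection borrowed from another species. A switch that must be harmless when off and stop growth when on can lose that balance in a new host. If your xylose plates let unedited cells grow, you would probably miss a viable mutant and call it lethal.

So no, not yet. Cassettes carrying XylR(A7S) or XylR(A7T) both select about 10,000-fold in S. mutans. In S. gordonii, on evidence from one strain, A7T selects about 1,000-fold and A7S essentially not at all. The reason is unknown.

Sequence your repressor, promoter, ribosome binding site and toxin gene. Compare the variants at the kinase locus, starting with A7T, by plating dilutions of several clones with and without xylose. Repeat the edit with a clone that grows normally uninduced and loses at least 1,000-fold in count when induced.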